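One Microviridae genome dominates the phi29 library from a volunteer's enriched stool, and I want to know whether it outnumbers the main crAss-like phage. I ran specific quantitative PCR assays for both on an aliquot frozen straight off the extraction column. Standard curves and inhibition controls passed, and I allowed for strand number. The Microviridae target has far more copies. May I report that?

You may, giving copies per microliter of extract and the ratio with its uncertainty. Confirmation would be doubtful had you merely replaced phi29 with tagged random reverse transcription fed directly into PCR. That route captures single-stranded DNA without a dedicated second-strand reaction and can leave Microviridae equally dominant, so it cannot rule out an artifact. Your aliquot was never preamplified, which makes the measurement independent. Library bias is not consistent from lab to lab, so check yours by comparing the two genomes' coverage ratio with your copy ratio.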